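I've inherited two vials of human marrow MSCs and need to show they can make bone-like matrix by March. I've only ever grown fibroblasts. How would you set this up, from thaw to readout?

Expand one vial, induce for three weeks and stain with alizarin red. Allow five to six weeks per attempt, and start early enough for a repeat. Your fibroblast technique will serve, but MSCs lose potency with age, so check the passage number and aim to induce by passage 5.

Thaw quickly, dilute in warm medium, spin at 300 g for five minutes and seed at about 5,000 cells/cm² in alpha-MEM or low-glucose DMEM with 10% MSC-qualified FBS. Change the medium next day, then twice weekly, and split at 70 to 80% confluence. Test for mycoplasma, freeze spare cells at the first split and keep the second vial in reserve.

Seed 24-well plates at 30,000 to 40,000 cells per well, with at least three induced and three uninduced wells per readout. When they are nearly confluent, induce with growth medium plus 100 nM dexamethasone, 50 µg/mL ascorbate-2-phosphate and 10 mM beta-glycerophosphate, added fresh from frozen aliquots. That much beta-glycerophosphate can release enough phosphate to precipitate nonspecifically, so give a parallel set 3 mM sodium phosphate, pH 7.4, instead. Which works better varies between labs, so check both. Keep controls in growth medium. Feed 0.5 mL every two to three days, gently down the wall, because peeling sheets are a common way to lose the experiment. Collagen I coating helps. A commercial osteogenic medium is a good alternative for a one-off.

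Stain one plate for alkaline phosphatase at day 7 to 10 as an early sign of progress. At day 21, rinse another with calcium-free PBS, fix in 4% formaldehyde for 15 minutes and wash with water. Stain with 2% alizarin red S, pH 4.1 to 4.3, for 20 minutes, then wash until clear. You want red deposits over clean controls. Photograph them, and for numbers, extract with 10% cetylpyridinium chloride and read at 562 nm.

Alizarin shows calcium, so support "bone-like" with the alkaline phosphatase result, a collagen stain and a clean cell-free well given each induction medium. To screen the mineral itself, wash unstained wells in Tris-buffered saline (no PBS), extract in 1 M HCl for 48 hours at 37 °C, and measure calcium and phosphate with colorimetric kits. A molar ratio well below bone's roughly 1.63 suggests precipitation. Keep a spare plate until day 28, as some donors are slow. If that stays blank, try the second vial in commercial medium alongside borrowed cells known to mineralise.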